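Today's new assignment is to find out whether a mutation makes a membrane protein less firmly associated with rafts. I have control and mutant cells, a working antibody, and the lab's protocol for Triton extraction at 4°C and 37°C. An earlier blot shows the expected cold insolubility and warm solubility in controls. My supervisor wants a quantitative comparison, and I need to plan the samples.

Would this protocol notice a partial weakening? Possibly not, because both strains could still pellet when chilled and dissolve when warmed. I need a third condition that normal association only just withstands.

I'll locate it by warming control extractions to different temperatures and looking for the onset of solubility. Support for 20°C is limited, so it's merely my first try. Then I'll lock the block setting and incubation time, process at least three independent cultures per strain, and use Welch's t-test on their pellet/soluble ratios there.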